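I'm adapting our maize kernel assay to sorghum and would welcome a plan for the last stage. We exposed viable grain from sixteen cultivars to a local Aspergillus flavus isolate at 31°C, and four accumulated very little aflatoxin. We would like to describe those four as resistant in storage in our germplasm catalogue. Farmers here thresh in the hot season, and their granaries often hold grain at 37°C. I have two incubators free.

Set one incubator to 31°C and the other to 37°C before writing those descriptions. Repeating only the original assay would leave granary conditions untested. In maize, a rise of about four degrees can erase a large resistance advantage while the fungus keeps making toxin. Support for this comes from very few maize types, so your sorghum needs its own comparison.

Put the four cultivars and a susceptible check into both incubators at once, matching moisture, isolate and duration. Use at least three replicates in each of two runs, and record spores alongside toxin. Add killed grain at each setting. A rise in toxin confined to living grain points to weakened defences, whereas little toxin in killed grain suggests that 37°C is restraining the fungus, for which the cultivar deserves no credit.

Model log toxin by cultivar, temperature and their interaction. Prefer cultivars with the lowest worst-case mean. Any that beats the check at 31°C but matches it at 37°C should not be listed as resistant for your granaries. State the tested temperatures in each catalogue entry.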